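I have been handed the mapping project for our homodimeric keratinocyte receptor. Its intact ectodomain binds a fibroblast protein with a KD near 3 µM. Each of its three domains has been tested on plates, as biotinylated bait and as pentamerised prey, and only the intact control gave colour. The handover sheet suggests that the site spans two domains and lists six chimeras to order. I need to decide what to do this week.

First I should run all three negative domains by surface plasmon resonance (SPR). The chimeras can wait, because a domain cut from a homodimer can fail in both plate orientations and still bind with roughly intact affinity on a chip. Perhaps dense capture restores pairing that pentamers do not, or perhaps avoiding washes matters. Neither is established, and the evidence comes from one receptor.

I already have biotinylated baits for a streptavidin chip. I will capture about 150 response units of tag-only reference, then molar equivalents of each domain and the intact ectodomain: 150 × construct mass / reference mass. The partner must be monomeric and freshly gel-filtered, since aggregates exaggerate affinity. I will inject 0.3 to 30 µM at 20 µl/min, in duplicate, and fit reference-subtracted plateaus against concentration C to R = Rmax × C / (KD + C).

Specific, saturable binding near the intact KD, repeated with fresh preparations, would locate the main site. If everything stays negative, even at higher density, I will check folding and oligomeric state before trying adjacent pairs and forced dimers.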